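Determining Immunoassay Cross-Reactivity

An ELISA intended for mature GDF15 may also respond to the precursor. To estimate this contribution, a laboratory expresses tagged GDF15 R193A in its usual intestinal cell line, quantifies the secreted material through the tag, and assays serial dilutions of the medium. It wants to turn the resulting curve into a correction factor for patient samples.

Any mature protein in this medium will inflate the apparent cross-reactivity. A mutation that blocks cleavage in one host may fail in another: R193A still gives mature-sized protein in Caco-2, perhaps through an untested convertase motif at residues 209–212.

Before calculating a correction, search the entire precursor for arginine pairs with two intervening residues. Immunoblot reduced medium from empty-vector, wild-type and mutant cultures of the production line, alongside SW480, where the mutation works. Divide mature signal by mature plus precursor signal. Unless the mutant's fraction is negligible, prepare the standard with another host or construct.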